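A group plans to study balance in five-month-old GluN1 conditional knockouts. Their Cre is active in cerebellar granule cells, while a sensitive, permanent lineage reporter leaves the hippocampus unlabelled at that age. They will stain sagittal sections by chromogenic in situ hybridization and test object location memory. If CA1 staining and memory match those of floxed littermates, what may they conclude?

Model answer. Declaring a region intact from amplified outcomes calls for thought, because these can remain high after a large loss. The receptor US28 keeps signalling strongly when mostly removed, probably because the remnant nearly saturates its pathway. In Cre-expressing CA1, similarly, good staining and behaviour can hide an absence of NMDA currents in something like half the neurons.

Hidden deletion, however, requires recombination. A permanent reporter records even past Cre activity, and needs just one recombination event where a knockout needs two. Its absence indicates that Cre has not acted in these cells.

The ordinary interpretation therefore stands. The group may report that hippocampal GluN1 is spared from deletion, citing the reporter and staining, and that memory performance is preserved. No single-cell recordings are needed for that claim.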